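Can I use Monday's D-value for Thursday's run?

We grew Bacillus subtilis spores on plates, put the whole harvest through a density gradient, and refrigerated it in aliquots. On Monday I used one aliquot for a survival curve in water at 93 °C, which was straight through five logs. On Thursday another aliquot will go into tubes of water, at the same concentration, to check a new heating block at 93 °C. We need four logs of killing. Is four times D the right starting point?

Yes, it is. Reusing a D-value becomes a problem when it comes from purified spores and the challenge is only lightly washed, because the cruder material dies more slowly in wet heat. You purified the whole harvest before dividing it, so Monday's curve describes the very preparation you will heat on Thursday. The liquid, concentration and temperature also match.

Take D = −1/slope from your plot of log10 surviving fraction against time, and multiply by four. That is valid because your line stays straight beyond the reduction you need.

Next, put a probe in a tube holding the same volume of water, and find how long the slowest position in the loaded block takes to reach 93 °C. Add that lag and your usual margin. Run the challenge at the coldest position, keeping an unheated tube for the starting count. Plate enough of the heated sample to demonstrate a ten-thousandfold drop. You do not need another survival curve before going ahead.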